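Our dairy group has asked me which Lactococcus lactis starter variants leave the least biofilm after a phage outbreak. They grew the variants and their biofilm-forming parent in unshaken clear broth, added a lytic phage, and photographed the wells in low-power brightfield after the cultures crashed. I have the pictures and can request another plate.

Dark objects in a lysed culture need not contain matrix, because matrix-poor cells can pack into big aggregates. The weakest biofilm formers could therefore look strong. I don't know whether Lactococcus does this, so I'll request infected wells of a strain unable to synthesize matrix, alongside the parent. Anything it forms defines my false positives. If those objects exceed real colonies in size, I'll choose one upper area limit for all variants that brings the null near zero and spares parental colonies. If size can't separate them, I'll need a matrix stain.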